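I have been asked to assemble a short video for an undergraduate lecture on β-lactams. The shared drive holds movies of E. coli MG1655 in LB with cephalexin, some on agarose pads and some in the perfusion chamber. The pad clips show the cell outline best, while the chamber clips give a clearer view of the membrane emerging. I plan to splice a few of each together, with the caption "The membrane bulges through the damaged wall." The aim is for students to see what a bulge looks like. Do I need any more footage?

Cephalexin bulges in this strain last longer on average under perfusion than on pads, even when nothing protective is in the medium. The likely explanation is that flow detaches some of them, and those can remain intact without growing.

When would that matter to me? It would matter if I set a perfused treatment beside a pad and said that the treatment delayed rupture. I would then be counting the chamber's effect as protection. For that claim I would need a run with the same device, flow rate, antibiotic and medium switch, lacking only the treatment.

My caption, though, says only that the membrane bulges through the wall, and that happens in both setups. I am comparing no lifetimes and claiming no protection, so an extra control would have no question to answer. I can choose clips purely for how clearly they show the event.

I'll take the best examples from both folders, label each with its setup and a scale bar as usual, and edit the video from the footage we have.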